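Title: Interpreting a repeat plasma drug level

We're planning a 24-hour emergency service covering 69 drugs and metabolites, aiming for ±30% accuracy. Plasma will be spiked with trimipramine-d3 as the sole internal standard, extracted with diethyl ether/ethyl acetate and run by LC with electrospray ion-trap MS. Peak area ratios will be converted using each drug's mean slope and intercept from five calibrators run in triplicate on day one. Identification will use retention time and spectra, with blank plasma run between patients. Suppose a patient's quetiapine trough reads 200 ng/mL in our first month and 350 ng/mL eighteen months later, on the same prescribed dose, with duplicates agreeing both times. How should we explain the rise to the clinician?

Let's follow the quetiapine from the patient to the number. Its half-life is roughly seven hours, so sampling five or six hours earlier could alone produce a 75% rise. A switch to extended release, better adherence or a CYP3A4 inhibitor could also raise the level in the tube.

During extraction, some quetiapine stays in the aqueous layer, and trimipramine-d3 corrects for that only insofar as the two behave alike. Both are lipophilic bases, so with consistent pH I would expect modest variation here. Your blanks adequately address carryover.

The weaker step is turning extracted drug into ions and then into a concentration. Quetiapine and trimipramine differ in structure, mass and retention, so source fouling, cleaning, retuning, column replacement and new solvent lots can affect them differently. Any change in their relative response passes straight through your day-one calibration. So does any change in the internal standard solution: a weaker batch inflates every result. Explaining the whole rise requires a 1.75-fold shift, or an internal standard response about 43% lower relative to quetiapine. That is large, but shifts of tens of percent are credible over eighteen months, and nothing you describe would detect them. Duplicates share the same bias, and correct spectra establish only identity. Even within your ±30% target, a true level of about 275 ng/mL could give both readings.

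I would tell the clinician that the measured value is higher, but that a real increase is unconfirmed and the dose should not change on this comparison alone. Whether drift or the patient explains it needs a test. Reassay the recent sample against fresh quetiapine calibrators with independent controls, alongside the earlier sample if it was stored under validated conditions. If the rise holds, check sampling time, formulation, adherence and interacting drugs. For the service, run controls with patient samples and recalibrate when they fail or after major maintenance.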